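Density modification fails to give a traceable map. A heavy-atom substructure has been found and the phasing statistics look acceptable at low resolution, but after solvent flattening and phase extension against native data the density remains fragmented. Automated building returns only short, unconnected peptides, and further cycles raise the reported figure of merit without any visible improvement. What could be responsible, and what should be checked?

The likeliest explanations are the wrong hand or starting phases that don't transfer to the native. Ignore the rising figure of merit, because repeated density modification inflates it even when the phases are wrong. I would check these in order.

1. Test both hands. They give identical phasing statistics, so run each through density modification, changing to the enantiomorphic space group where applicable. The right one should give clearer solvent boundaries and better connectivity.

2. Check that the native matches the derivative. Cell changes around 1% can spoil phase transfer, as can inconsistent indexing. Compare the sets in POINTLESS, then modify the density using only the derivative data. If that map is better, reindex as needed or treat the native as a separate form for cross-crystal averaging. With a multidomain protein and only a crude mask, try a partner with a slightly different cell first, even if it diffracts worse, since a large cell change can mean domain motions that one operator cannot describe.

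3. Revisit the solvent content. A wrong copy number can flatten real protein, so try each plausible Matthews value and about five percentage points either side.

4. Find where the phases really end. Anomalous half-set correlation below about 0.2 to 0.3 marks the practical limit. Complete the substructure with log-likelihood gradient maps, remove doubtful sites, and extend from that limit in small steps. Look for noncrystallographic symmetry among the sites, since averaging is often the strongest remedy.

5. Examine the data with Xtriage for twinning, translational pseudosymmetry and anisotropy. If both hands remain equally poor, recheck the screw axes and try lower symmetry. A centrosymmetric arrangement of sites can also leave both hands superimposed.

The first three take an afternoon. Judge them by visible helices, fragment length and Rfree after building. At worse than about 3.5 Å, automated building can fail on a correct map, so try modest sharpening and look for helices yourself.

If the map is still poor, dock predicted domains and use MR-SAD or CRANK2. Otherwise, collect better phases from low-dose, high-multiplicity data, a second wavelength or another derivative, whose sites can be found by difference Fourier with your present phases.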